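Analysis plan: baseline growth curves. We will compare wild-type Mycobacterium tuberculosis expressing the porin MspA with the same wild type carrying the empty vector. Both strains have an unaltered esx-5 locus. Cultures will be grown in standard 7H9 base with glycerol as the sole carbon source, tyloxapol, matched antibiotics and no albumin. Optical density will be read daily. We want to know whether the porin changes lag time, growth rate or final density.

The porin here sits in a wild-type background, with eccD5 under its native control. That matters because the same medium causes trouble for an MspA-expressing M. tuberculosis strain whose only eccD5 is a repressible copy. Either zinc or copper, at the amount 7H9 normally supplies, inhibits that knockdown, and it lags even before repression. Rescue in that strain is therefore tested with both metals left out. Wild type carrying MspA grows normally in the standard base, so this study has no need for a custom recipe.

We will inoculate independent cultures of each strain at equal density, using precultures in the same growth phase. After subtracting the medium blank, we will plot the natural logarithm of optical density against time. Growth rate will be the slope of the linear portion, and lag will be the time at which that fitted line crosses the starting level. Final density will be read at the plateau.

We will use standard 7H9 base as planned and report each difference between the strains with its confidence interval.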